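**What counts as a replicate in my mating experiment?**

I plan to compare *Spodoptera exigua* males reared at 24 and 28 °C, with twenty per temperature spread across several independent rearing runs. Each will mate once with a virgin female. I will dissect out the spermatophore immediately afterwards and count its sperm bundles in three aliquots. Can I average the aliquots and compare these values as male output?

**Best answer**

You are measuring one partner's contribution after recovering it from the other. That misleads when the recipient can add to, or alter, the thing being scored. For protein work it matters, because female secretions may cling to a dissected spermatophore. In this species, removing the female five minutes into mating lets the male complete it externally, although protein cleavage still occurs, apparently through his own proteases.

But you are counting sperm. A virgin female has none to add, and her adhering proteins cannot be counted as bundles, so they cannot change your answer.

Let the matings finish and dissect as planned. Average the three aliquots to give one value per male, then compare temperatures with rearing run included in the model.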